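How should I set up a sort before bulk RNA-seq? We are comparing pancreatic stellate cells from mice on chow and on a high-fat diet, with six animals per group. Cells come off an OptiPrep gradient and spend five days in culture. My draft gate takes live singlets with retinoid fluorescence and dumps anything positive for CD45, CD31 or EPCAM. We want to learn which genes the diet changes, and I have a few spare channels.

Give one spare channel to SCA1. Your dump removes leukocytes, endothelium and epithelium, but it leaves mesothelial cells, which co-purify on the gradient and appear to pass the retinoid gate too. They could be around a third of what you collect. If their share differs between diets, that shift will read as gene regulation.

1. Stain a day-five aliquot from each group for SCA1 and the mesothelial marker GPM6A, and count each as a fraction of nucleated cells. Typical contamination is poorly established, so rely on these counts.
2. Save unsorted RNA for qPCR of Msln and Upk1b (mesothelium) and Dpt and Ly6a (fibroblasts).
3. Where mesothelium is appreciable, require SCA1 positivity and add F4/80 to your dump, using the same gate for both diets. PDGFRA and PDPN are poor substitutes, as both populations express those genes.
4. Repeat both assays afterwards. Aim for at least 90% SCA1-positive and under 5% GPM6A-positive cells, although neither target is validated.

Sorting may activate cells, so compare Acta2 in sorted and unsorted cultures. If the libraries still contain substantial Msln and Upk1b, interpret them as mixtures.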